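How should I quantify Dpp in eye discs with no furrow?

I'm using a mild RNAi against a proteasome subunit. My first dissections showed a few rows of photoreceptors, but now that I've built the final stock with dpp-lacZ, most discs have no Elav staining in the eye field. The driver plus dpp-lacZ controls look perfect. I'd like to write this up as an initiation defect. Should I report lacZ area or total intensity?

Before choosing either, test whether adding dpp-lacZ changed your phenotype. Your earlier discs made photoreceptors, so they had initiated. This reporter can leave healthy discs normal while pushing a poorly progressing furrow into complete failure, and even matching lacZ measurements would not exclude that.

Raise four genotypes at one temperature, preferably as siblings: driver alone, driver with dpp-lacZ, driver with RNAi, and driver with both. Ignoring lacZ, score furrow frequency, eye field area and the fraction of that area positive for Elav. If RNAi does more damage with the reporter, treat that chromosome as a modifier. Extra dpp regulatory DNA is an untested explanation, and the insertion site or background could also be responsible.

Base your diagnosis on reporter-free discs. Posterior medial photoreceptors with lagging edges suggest faulty lateral reinitiation, which may be clearer at 18°C. Stain these discs for phospho-Mad to measure Dpp activity, and confirm the defect with another hairpin and a rescue transgene.

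Go back to lacZ only if it leaves severity unchanged in a knockdown that could still worsen.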